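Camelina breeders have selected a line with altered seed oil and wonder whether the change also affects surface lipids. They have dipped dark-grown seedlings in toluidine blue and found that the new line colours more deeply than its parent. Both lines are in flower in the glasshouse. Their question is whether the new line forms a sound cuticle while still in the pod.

Dye entry has several possible sources, and eliminating them in turn yields the procedure.

First, a barrier that worked in the pod may give way as the seedling grows. Removing that possibility means using dissected embryos.

Second, the barrier may be unfinished. In Arabidopsis, exclusion begins only around mid torpedo, well after the cuticle appears complete. So choose seed-filling, undried embryos from tagged flowers, at equal stages in both lines.

Third, forceps can breach the surface. Keep only unharmed embryos and move them in baskets.

What remains is the permeability of the cuticle as built. Probe it with the Arabidopsis recipe of 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween 20 for one minute, then five rinses in abundant tap water. These conditions need checking in camelina, so first stain a developmental series of the parent and find when it stays mostly pale.

At that stage, photograph numerous embryos of each line, dyed and undyed. More frequent or extensive colour in the new line supports a fault originating in the pod. Equally pale embryos suggest that trouble starts afterwards.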